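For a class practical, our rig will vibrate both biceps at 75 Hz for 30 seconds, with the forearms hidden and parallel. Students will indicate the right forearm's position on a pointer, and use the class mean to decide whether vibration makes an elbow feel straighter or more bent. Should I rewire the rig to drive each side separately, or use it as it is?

Two aligned limbs receive the stimulus although only one is judged. The brain probably locates such limbs partly by comparing them, so a signal common to both loses some of its effect. Here, vibrating the left biceps should take 2–3° off the right arm's extension illusion, pointer or no pointer, an influence that largely vanishes with the left forearm turned outward.

To mislead your class, however, that loss would have to erase or reverse the illusion, because you are asking only for its direction. It removes about a fifth, so 12° of apparent straightening becomes 9–10° of apparent straightening.

Use the rig as it is. Take one judgement before vibration and another while it is still running, and have the students read the direction from the mean change.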